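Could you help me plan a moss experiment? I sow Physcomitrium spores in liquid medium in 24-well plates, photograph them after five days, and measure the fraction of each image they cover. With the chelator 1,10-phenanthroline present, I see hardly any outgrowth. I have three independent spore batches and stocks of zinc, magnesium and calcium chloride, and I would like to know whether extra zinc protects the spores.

Photograph the wells on day 5, move them all into plain medium, and photograph them again about four days later. Zinc might keep spores alive without letting them grow. Since arrested and dead spores cover similarly little area, your usual endpoint could miss that protection entirely.

1. For each batch, prepare duplicate wells with solvent, zinc, chelator, and zinc plus chelator. Add the zinc at sowing.
2. Try 4, 20 and 100 µM phenanthroline with 100 µM ZnCl₂, reducing the zinc if it harms spores by itself. Run 20 mM MgCl₂ and CaCl₂ alongside to examine specificity.
3. Take the day 5 images, and keep even the wells that look lifeless.
4. Give every well 1 mL of fresh medium without chelator or extra metal in place of the old liquid. Gently spin down and return loose spores, then image to check that they remain. Handle chelator-only wells identically, because they show how much recovery happens unaided.
5. Repeat the imaging on day 9 with unchanged settings, checking that new area is moss and not precipitate.
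6. For each day, subtract the chelator-only area fraction from the combined-treatment fraction. Test this in a beta mixed model with metal, chelator, time and their interactions, plus random effects for wells within batches. Correct for multiple comparisons.

A benefit on day 5 means zinc supports growth during exposure, while one confined to day 9 means it preserves the ability to recover. If both groups regrow equally, raise the chelator dose. If neither does, lower it or shorten the exposure.

These conditions come from chytrid fungi, where the evidence is limited and protection can be partial or absent. Pilot them in your moss, and wait longer if untreated spores develop slowly. Even clear rescue would not prove a zinc-dependent target, since zinc may simply bind the chelator.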